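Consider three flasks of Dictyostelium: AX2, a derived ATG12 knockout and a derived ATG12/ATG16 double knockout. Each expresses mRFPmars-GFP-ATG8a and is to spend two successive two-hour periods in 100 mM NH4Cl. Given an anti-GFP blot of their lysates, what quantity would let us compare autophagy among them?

The antibody reveals pieces containing GFP. Removing ATG8a from the 70 kDa reporter leaves RFP-GFP, about 54 kDa. Releasing the familiar 26 kDa GFP also requires separating the fluorophores, and that product is undetectable here. Visible cleavage is thus recorded in the joined band, which is weaker without ATG12 or ATG16. Survival of the pair in autolysosomes is the probable explanation, although cuts made elsewhere or during lysis remain possible. We therefore quantify the 54 kDa band, comparing identically treated wild type and autophagy-deficient strains.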